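The pores of a nanopore sequencer can die soon after a blood culture extract is loaded. Kits that remove human cells to enrich microbial DNA can produce such extracts, probably because contaminants pass through with the DNA.

Plasma carries its own interference. Its small solutes reduce protein cleavage by the enzyme Alcalase, even in dilute runs, and dialysis relieves the effect. In each case, having plenty of target does not ensure that the next step can act on it.

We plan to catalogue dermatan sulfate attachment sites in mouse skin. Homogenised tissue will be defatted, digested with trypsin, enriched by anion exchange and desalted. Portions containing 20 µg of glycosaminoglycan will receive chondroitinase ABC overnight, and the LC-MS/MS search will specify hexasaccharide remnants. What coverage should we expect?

Capture by charge admits other highly charged molecules, which may obstruct the following reaction.

- **The vulnerable component** is the pore, the protease or, here, chondroitinase.
- **The unwanted passengers** are probable extraction contaminants, plasma solutes or, here, the tissue's DNA and RNA.
- **The cost** is lost reads, reduced cleavage or, here, sites overlooked because their remnants are too long.

With conditioned medium, co-enriched nucleic acids inhibit chondroitinase, and octasaccharides can outnumber hexasaccharides even after an overnight digest. Suspect incomplete coverage in skin too, although this needs testing. Unlike plasma solutes, long nucleic acids will not dialyse away.

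Treat one desalted portion with benzonase for two hours at 37 °C in pH 8.0 Tris containing magnesium and calcium, then heat-inactivate and ultrafilter before the lyase. Process another without nuclease. Search both for hexasaccharides and for up to four additions of 379.1115 Da, with variable sulfation. If inhibition matters, the treated portion should have a larger hexasaccharide share, and nuclease should become routine.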